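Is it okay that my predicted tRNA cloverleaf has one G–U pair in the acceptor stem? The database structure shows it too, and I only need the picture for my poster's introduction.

Yes, that's fine. G–U wobble pairs are common in tRNA acceptor stems, and your prediction agrees with the database. In alanine tRNA, one is even the main feature recognized by the enzyme that attaches the amino acid.

Use the picture as it is. For the poster, label the 5′ and 3′ ends and the anticodon, and export it as an SVG or PDF so that it stays sharp when enlarged.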